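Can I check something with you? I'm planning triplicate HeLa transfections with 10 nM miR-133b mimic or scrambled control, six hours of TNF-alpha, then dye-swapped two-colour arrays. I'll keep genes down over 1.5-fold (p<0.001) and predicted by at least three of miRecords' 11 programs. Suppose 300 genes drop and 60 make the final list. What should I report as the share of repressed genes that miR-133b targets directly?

Suppose you reported 60 out of 300 as 20% direct targets and it proved wrong, despite clean replicates, dye swaps and scrambled controls. Those checks support the fall in expression. None tests the step that sorts direct from indirect, which rests entirely on prediction.

That filter can discard real targets. Many of the programs concentrate on 3′ UTR seed matches, and some favour conserved sites, so transcripts repressed through coding-region, noncanonical or poorly annotated sites can miss three votes. Three of eleven is fairly lenient and should retain most strong canonical sites, but the programs share blind spots. If just 30 of the 240 rejected genes were direct, your count would rise by half, which is quite plausible after mimic transfection.

The same leniency also admits bystanders. Short seed matches are common, especially in long UTRs, so a gene that falls through altered TNF signalling can collect three votes by chance. If, for illustration, 10% of unchanged genes pass, you would expect about 30 of your 300 to pass without any enrichment. Both errors could be comparable to the count itself, and you can't assume they cancel, so 20% is not even a secure lower bound.

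Report that 60 of 300 repressed genes (20%) were predicted targets by at least three programs, call them candidates, and say that the directly targeted share is undetermined. Alongside that, give the pass rate among unchanged genes matched for expression and UTR length, and check the other 240 for seed enrichment, including in coding regions. Estimating the direct share needs binding evidence such as Argonaute CLIP, supported by site-mutation tests on both retained and rejected genes.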